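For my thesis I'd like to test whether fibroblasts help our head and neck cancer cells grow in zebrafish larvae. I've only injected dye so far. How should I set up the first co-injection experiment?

Compare cancer cells alone with cancer cells plus fibroblasts at 1:1, keeping about 300 cancer cells and the same volume in both. Label the two differently, ideally with a fluorescent protein in the cancer cells, since dyes can transfer.

Cells clog needles far more than dye does, so practise with cancer cells first. Strain them at 40 µm, resuspend in PBS with 2% PVP, and use a tip around 20 µm wide.

Inject about 5 nL into the perivitelline space of anaesthetised 2 dpf larvae, 40 per group, and house them individually at 34 °C. Discard misses next morning, then compare each fish's fold change in cancer fluorescence from day 1 to day 3, finishing at 5 dpf unless approved for longer. Repeat with three clutches, adding a group with 600 cancer cells to control for bulk.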